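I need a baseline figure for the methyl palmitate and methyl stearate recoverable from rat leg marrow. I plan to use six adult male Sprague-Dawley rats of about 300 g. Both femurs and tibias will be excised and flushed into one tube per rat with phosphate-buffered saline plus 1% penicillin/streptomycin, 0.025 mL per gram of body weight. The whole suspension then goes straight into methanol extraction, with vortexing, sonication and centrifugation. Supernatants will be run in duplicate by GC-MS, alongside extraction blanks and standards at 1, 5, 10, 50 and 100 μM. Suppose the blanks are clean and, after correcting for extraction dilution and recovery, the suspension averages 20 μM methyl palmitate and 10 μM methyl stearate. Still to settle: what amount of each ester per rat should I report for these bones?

Your flush volume is 0.025 mL/g × 300 g, or 7.5 mL per rat, covering all four bones. The marrow itself should add only a few percent.

Calcium-free saline could matter if you were measuring release from living tissue into its medium. Here you extract cells and fluid together, so ester is counted whether or not it was released. Calcium would have to change net synthesis or breakdown substantially during a brief flush, which is unlikely.

Methanol can also form methyl esters from tissue lipids, which clean blanks would not reveal. Marrow is fatty enough that conversion of roughly a percent could matter, but you have no acid or base catalyst, and excess methanol suppresses most enzyme activity. Keep the extraction cold and prompt. Before claiming that all the ester existed in vivo, extract one aliquot with deuterated methanol, which would label any newly formed ester.

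For the recoverable baseline you want, report about 150 nmol (41 μg) of methyl palmitate and 75 nmol (22 μg) of methyl stearate per rat, from both femurs and tibias combined, stating the extraction method. Use each rat's actual suspension volume for the final mean, and apply no further dilution or recovery correction.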